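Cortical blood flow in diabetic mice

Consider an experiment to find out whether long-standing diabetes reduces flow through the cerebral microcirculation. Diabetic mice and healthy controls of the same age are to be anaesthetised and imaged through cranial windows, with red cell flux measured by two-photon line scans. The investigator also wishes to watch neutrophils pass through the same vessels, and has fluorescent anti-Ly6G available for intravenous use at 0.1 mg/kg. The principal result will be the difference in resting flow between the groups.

An injected label cancels out of a comparison only when both groups respond to it alike, and anti-Ly6G does not always meet this condition. In anaesthetised APP^NL-G-F mice, which model amyloid disease, 0.1 mg/kg given intravenously raises cerebral blood flow within 1.5 hours, while no rise is detected in wild-types. As the model mice begin with poorer flow, the gap narrows and their deficit is underestimated. The likely explanation is that the antibody loosens the grip of neutrophils on vessel walls.

The effect is not established in diabetes, so diabetic mice should be presumed neither susceptible nor exempt. Even in the amyloid model, laboratories differ in what they find. The following procedure therefore includes a local check.

1. Record resting flow in both groups before any antibody is given. If the session cannot accommodate this, use a separate cohort that receives no antibody.
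2. Divide the diabetic mice into two sets. Inject one with the intended dose of anti-Ly6G and the other with an equal volume of vehicle. The vehicle set shows how far flow moves with injection and time alone.
3. Measure the same vessels again across the usual imaging period, and subtract each animal's baseline from its later flow.
4. Compare these changes between the sets. A larger rise with antibody shows that labelling alters the measurement. Stable readings in healthy controls cannot replace this step, because the concern is a response confined to the diseased group.
5. Collect the neutrophil images from the labelled animals, and describe them as observations made after anti-Ly6G.

The price is an additional recording or cohort, but the design holds whatever the mechanism may be. Where only post-injection recordings exist, name the result as the deficit after anti-Ly6G and state that it may understate the untreated one. In a new experiment, calculate the effect of diabetes from the recordings in step 1.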